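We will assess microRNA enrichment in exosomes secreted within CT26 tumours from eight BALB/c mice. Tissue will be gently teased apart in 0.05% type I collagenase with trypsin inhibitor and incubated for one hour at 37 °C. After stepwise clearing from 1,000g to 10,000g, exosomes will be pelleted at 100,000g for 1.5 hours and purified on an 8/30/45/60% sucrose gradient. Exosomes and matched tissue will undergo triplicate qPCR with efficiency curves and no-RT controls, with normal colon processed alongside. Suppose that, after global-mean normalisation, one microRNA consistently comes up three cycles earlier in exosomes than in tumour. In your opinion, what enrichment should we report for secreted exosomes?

Let's start with the arithmetic. Three cycles at near-perfect efficiency gives us 2³, or eightfold. At 90% efficiency we get about sevenfold, and our curves tell us which applies.

Could we be measuring vesicles spilled from broken cells? Some cells will rupture, but gentle teasing and dilute collagenase limit that, and intact multivesicular bodies should largely pellet by 10,000g. Freed internal vesicles could follow exosomes through the gradient, so we ask what they would have to do. Debris with a tissue-like profile pulls our ratio towards one. To manufacture eightfold enrichment, a contaminant supplying, say, a tenth of the microRNA would need roughly seventyfold enrichment itself. That is unlikely, and the hardest contaminants to separate are exosome precursors, which should carry similar cargo anyway.

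We also need to consider the denominator. Global-mean normalisation measures abundance relative to the other microRNAs assayed, so we use the same broad, reliably detected set in both fractions. That supports a relative enrichment, though it gives no copy number per vesicle.

We should report approximately eightfold relative enrichment in exosomes over matched tumour tissue, efficiency-corrected, with an interval from the eight paired ΔΔCq values. We describe them as tumour-tissue exosomes, since stromal and immune cells contribute alongside CT26 cells.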